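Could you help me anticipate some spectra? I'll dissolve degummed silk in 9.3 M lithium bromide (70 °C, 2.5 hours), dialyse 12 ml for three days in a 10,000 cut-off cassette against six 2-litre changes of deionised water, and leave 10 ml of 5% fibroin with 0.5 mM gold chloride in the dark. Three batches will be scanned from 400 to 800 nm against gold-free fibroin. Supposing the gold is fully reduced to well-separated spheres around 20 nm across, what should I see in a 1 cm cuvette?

You should see a ruby-red dispersion with a single plasmon band at roughly 525–530 nm. Spheres of 20 nm peak near 520 nm in water, and a protein coat shifts that a few nanometres to the red. At roughly 250,000 atoms per particle, 0.5 mM gold gives about 2 nM particles. With an extinction coefficient near 10⁹ M⁻¹ cm⁻¹, the peak absorbance should be roughly 1.7–2.0 in your cuvette.

Leftover lithium bromide could in principle alter this, since bromide binds gold and salt screens the repulsion between particles. Screening would take millimolar concentrations or more, though, and both ions pass freely through a 10,000 cut-off membrane. Each 2-litre change dilutes them about 170-fold at equilibrium. Even if swelling and incomplete exchange cut that to 20-fold, six changes would bring 9.3 M below 1 µM. That is hundreds of times less than the gold, and far less than the chloride you add with it, so it won't affect the spectra.

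The straightforward prediction therefore holds. Expect an absorbance of roughly 1.1–1.2 at 400 nm, a shallow dip around 450 nm, the main peak, and then a steep fall to nearly zero by 700–800 nm, with no second band. The three batches should overlay closely. Because the peak is near the top of many instruments' linear range, dilute both sample and blank threefold with water, which should give a maximum of about 0.6.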